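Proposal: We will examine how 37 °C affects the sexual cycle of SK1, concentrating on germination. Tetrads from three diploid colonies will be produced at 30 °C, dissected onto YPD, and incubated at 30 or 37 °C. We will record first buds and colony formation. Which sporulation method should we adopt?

Review: Work near a thermal limit can make an ordinary choice of technique decisive, since methods needn't all fail at the same temperature. SK1 sporulating at 37 °C is such a case, with an unexplained collapse in liquid and high yields on plates.

For that to matter, however, the cells must be hot while they are making spores. Yours meet 37 °C only after dissection, and sporulate at 30 °C, where this strain does very well in liquid.

Use the standard shaken culture. Pregrow each colony, wash the cells, and aerate them well in 1% potassium acetate at 30 °C. Once mature tetrads are plentiful, divide those from each culture between the two germination temperatures.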